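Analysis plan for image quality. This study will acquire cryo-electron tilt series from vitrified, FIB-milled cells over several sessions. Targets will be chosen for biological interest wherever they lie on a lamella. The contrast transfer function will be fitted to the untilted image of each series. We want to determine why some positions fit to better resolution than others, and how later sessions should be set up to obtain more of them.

Targets scattered across lamellae will differ in thickness. In untilted images of amoeba lamellae, thinner areas fit further, while raising dose from about 1 to 9 e⁻/Å² improves confidence scores without appreciably extending fits. We will start from the same expectation. Score and resolution will be recorded separately at effective zero tilt, and resolution plotted against local tomogram thickness at similar dose and defocus. On seeing the expected trend, we will direct later sessions to thinner areas, retaining 3° steps at about 3.2 e⁻/Å² per image.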